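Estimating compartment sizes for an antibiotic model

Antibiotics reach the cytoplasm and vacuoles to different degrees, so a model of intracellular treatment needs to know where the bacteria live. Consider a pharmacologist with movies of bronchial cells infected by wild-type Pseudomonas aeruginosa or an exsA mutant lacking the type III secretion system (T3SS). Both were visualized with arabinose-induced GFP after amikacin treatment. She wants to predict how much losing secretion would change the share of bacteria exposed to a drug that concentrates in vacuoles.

The telling detail is that the wild type was induced with arabinose. Inducing the GFP plasmid can impair secretion and reduce cytoplasmic spread, whereas the mutant occupies vacuoles with or without it. A model built on these movies may overstate wild-type drug exposure and understate the effect of losing secretion.

The remedy is to collect the inputs again with separate labels. Wild type carries a T3SS-promoter GFP reporter and receives no inducer. The mutant, unable to activate this promoter, retains inducible GFP and receives 1% L-arabinose after extracellular killing. Location is scored only in living, invaded cells.

The reporter errs in the other direction, because T3SS-off bacteria in vacuoles remain dark. Since this model needs the whole population, parallel fixed wells should undergo inside/outside antibody staining to reveal intracellular bacteria that lack GFP.

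No standard multiplier can rescue the old movies. Evidence from a single background and construct establishes only the direction of the error. Its local size is judged by imaging wild type with both labels, alongside a gel comparing secretion with and without induction.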